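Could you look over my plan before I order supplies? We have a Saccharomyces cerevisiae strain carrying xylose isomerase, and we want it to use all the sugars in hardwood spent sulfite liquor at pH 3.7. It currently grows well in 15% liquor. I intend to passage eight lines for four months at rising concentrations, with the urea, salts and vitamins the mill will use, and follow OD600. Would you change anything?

Evolving entirely in the mill's recipe is customary, but it can yield tolerant yeast that stop before xylose. Xylose comes after hexoses and acetate, so cultures that stall early are probably never selected for using it.

Give about six lines 10 g/L yeast extract instead. Restart at OD600 0.1 or less, since dense inocula survive without adapting, and confirm xylose depletion before transferring.

Finally, screen every line's isolates in concentrated liquor with the mill's supplements, ranking by residual xylose and biomass. Only some will carry the ability over. The evidence is limited, so keep two mineral lines for comparison.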